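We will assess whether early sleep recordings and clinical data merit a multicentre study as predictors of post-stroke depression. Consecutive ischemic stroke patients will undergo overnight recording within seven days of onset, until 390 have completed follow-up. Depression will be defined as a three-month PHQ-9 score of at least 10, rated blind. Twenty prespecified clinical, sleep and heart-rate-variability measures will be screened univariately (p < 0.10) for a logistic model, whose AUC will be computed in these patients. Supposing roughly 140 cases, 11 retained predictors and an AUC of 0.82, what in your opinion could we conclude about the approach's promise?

My first concern is that the same patients select the predictors, fit the coefficients and judge the model, so 0.82 will be optimistic. But by how much? With 140 cases and 250 non-cases, I have seven events per candidate, counting all twenty because screening also fits noise. Pure noise might give an apparent AUC in the low to middle 0.60s, far short of 0.82, and optimism shrinks when real signal is strong. I would roughly estimate it at 0.03 to 0.04 here, with sampling uncertainty of about 0.04 either way. To undermine the approach, it would need to exceed about 0.10, which is unlikely with this sample and a prespecified list.

I also wonder where the signal comes from. Clinical variables could supply much of it, which would limit claims about the recordings without invalidating the combined model.

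I would conclude that the approach is promising and merits a multicentre study, expecting an AUC of roughly 0.78 to 0.79 in similar new patients and perhaps somewhat less at other centres. I would report a bootstrap-corrected AUC, repeating the screening within each resample, and compare it with a clinical-only model to show what the recordings add.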